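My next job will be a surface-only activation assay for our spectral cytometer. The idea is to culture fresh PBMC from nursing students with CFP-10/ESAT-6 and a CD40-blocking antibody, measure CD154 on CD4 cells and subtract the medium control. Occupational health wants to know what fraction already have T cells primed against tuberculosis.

Cells put up CD154 when activated, and subtraction leaves whatever excess the peptide well contains, without telling me its source. In thawed PBMC stained intracellularly at 18 hours, more than half of South African adolescents have that excess ahead of interferon-gamma release assay (IGRA) conversion. It doesn't grow significantly when they convert, whereas IFN-γ, TNF and IL-2 do.

I can't assume that fresh cells and surface staining share or escape this, particularly as reports vary by lab. So I need parallel wells stained intracellularly, gated on CD4 cells with any of those cytokines. My starting rule will be a frequency at least three times the medium control, plus a false discovery rate no higher than 0.01 when MIMOSA, a Bayesian mixture model, compares the counts.

I'll score both assays in IGRA-negative and IGRA-positive students, by subtraction and by that rule. If surface CD154 separates them, I can adopt it with the scoring that worked. Meanwhile, I'll log CD154-only responses as having unconfirmed specificity and send occupational health the cytokine-based fraction.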